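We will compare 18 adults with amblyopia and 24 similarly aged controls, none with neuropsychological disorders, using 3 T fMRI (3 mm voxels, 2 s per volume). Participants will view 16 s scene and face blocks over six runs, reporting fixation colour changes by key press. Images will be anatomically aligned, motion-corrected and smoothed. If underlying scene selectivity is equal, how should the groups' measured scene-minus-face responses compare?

My first thought is head movement, since a group that moves more could have noisier or weaker responses even after correction. To create a group difference, though, the movement would have to be substantially greater in one group, or tied differently to scenes and faces. These are similarly aged adults without neuropsychological disorders, doing the same simple task, and amblyopia gives me little reason to expect restlessness. Ordinary residual movement should be well below a 3 mm voxel, and with 16 s blocks over six runs it should mostly add scatter without shifting the contrast.

I also wonder about poorer acuity and less steady fixation. These could matter if participants viewed through the amblyopic eye alone, but nothing suggests that. With both eyes open, the fellow eye generally supports good vision, and scene-selective regions tolerate small gaze shifts. The colour task holds attention similarly across both block types, and subtraction removes additive effects common to them.

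I therefore expect similar scene-minus-face responses in the two groups, positive in scene-selective regions and differing only by sampling variation. Motion estimates and key-press accuracy can confirm comparability, but I would not expect this procedure to manufacture a group difference.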